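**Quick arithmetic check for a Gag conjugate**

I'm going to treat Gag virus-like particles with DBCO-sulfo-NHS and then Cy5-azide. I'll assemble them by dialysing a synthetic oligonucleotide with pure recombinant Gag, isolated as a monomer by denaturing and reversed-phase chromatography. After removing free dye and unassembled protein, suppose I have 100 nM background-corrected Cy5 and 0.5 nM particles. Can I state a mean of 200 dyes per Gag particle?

**Best answer**

Yes. That division misleads when Gag particles are harvested from human cell cultures, because extracellular vesicles purify alongside them and take most of the amine-directed label. Yours will be built from pure monomeric protein and a synthetic oligonucleotide, so there are no cell-derived vesicles in the tube to collect dye. With free dye and unassembled protein gone, the Cy5 you measure belongs to the particles you count. Divide 100 nM by 0.5 nM and state a mean of 200 dyes per Gag particle.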